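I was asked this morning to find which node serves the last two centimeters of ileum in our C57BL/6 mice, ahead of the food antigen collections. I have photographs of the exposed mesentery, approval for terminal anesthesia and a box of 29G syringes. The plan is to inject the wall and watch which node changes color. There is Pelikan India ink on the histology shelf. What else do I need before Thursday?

I need to buy black Chinese calligraphy ink, ideally AMI. Our Pelikan would leave a neat spot without visible drainage, and I would probably blame my injection. Graphite would do likewise, while 2% Evans or Chicago blue would spread too far to single out a node. Calligraphy ink stays put locally and also reaches the node in seconds. I'll start recording, place 10 µl beneath the serosa and photograph at one minute. The evidence is qualitative and brand-specific, so I'll first check that my bottle gives a compact spot and darkened node.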